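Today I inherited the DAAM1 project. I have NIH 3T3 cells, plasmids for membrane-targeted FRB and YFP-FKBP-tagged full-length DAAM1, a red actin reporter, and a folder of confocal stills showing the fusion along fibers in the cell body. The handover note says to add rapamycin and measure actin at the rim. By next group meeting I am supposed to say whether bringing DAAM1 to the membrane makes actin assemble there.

Those fibers bother me. If they are actin and they retain DAAM1, even an hour of rapamycin could deliver very little, and a flat trace would tell me nothing about activity. I'll add CFP-FKBP to a pilot. If it moves and DAAM1 doesn't, I need to loosen DAAM1 first.

That means a baseline, followed by 500 nM latrunculin A alongside 1 µM rapamycin. I'll budget 15–20 minutes, taking a frame each minute until I see actin nodes and YFP at the rim.

The nodes are fleeting, so my wash medium must already be warm and contain 1 µM rapamycin. I'll do three washes in three minutes and go straight back to imaging for half an hour, or I'll miss the first regrowth.

I also need a dish pulsed and washed without rapamycin, especially as these conditions have been tried in so few cells. I'll plot the outer micron, the cytoplasm and their ratio for both channels. At most, I can report that DAAM1 promotes rim assembly during recovery.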